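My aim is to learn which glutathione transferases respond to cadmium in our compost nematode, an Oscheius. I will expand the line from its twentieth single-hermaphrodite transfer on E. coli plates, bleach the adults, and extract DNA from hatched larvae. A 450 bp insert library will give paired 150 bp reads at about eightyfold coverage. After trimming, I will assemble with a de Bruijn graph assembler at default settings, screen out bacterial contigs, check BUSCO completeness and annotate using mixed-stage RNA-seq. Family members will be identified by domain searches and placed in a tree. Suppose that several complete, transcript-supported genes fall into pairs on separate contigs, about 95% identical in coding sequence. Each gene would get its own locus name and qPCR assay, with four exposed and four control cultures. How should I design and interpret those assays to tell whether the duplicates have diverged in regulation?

I first need to believe that these pairs are two loci, since an assembler can put divergent alleles on separate contigs. Twenty rounds of selfing leave about a millionth of the starting heterozygosity, so alleles are very unlikely unless selection has maintained them. Bacterial origin is also implausible for transcript-supported genes from bleached, screened material. Separate contigs are unsurprising when 450 bp inserts cannot bridge longer repeats. I am comfortable giving each gene its own name.

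The closer problem is telling their transcripts apart. A coding sequence of about 630 bases at 95% identity has some thirty differences, or only one per arbitrarily placed primer. An internal mismatch may barely slow amplification, so both assays could report the same mixture and make the copies look co-regulated. Even 1% cross-amplification would double the apparent level of a quiet copy if cadmium made its partner a hundred times more abundant. Thirty differences, plus the untranslated regions, should give me enough choice to avoid this.

Replication looks adequate for large effects. Measuring both copies in the same cDNA cancels loading and any cadmium response of the reference genes from their ratio. If that ratio varies by about 0.4 cycles between cultures, four against four gives a 95% interval of roughly 0.7 cycles either way. I should usually detect a twofold difference in induction, though that variance is a guess.

I will place primer 3′ ends on distinguishing bases and test each assay on dilutions of both templates, measuring efficiency and requiring about ten cycles of discrimination. Then I will run the eight cultures and compare each pair's efficiency-corrected log ratio between treatments, adjusting for the number of pairs. A shifted ratio indicates divergent cadmium responses, whereas one copy reaching significance alone does not. A steady ratio with a narrow interval means a shared response at this dose and time, even if baseline expression differs.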